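In standard 96-well FeedPlates holding cell-free Wilms-MOPS mineral medium at pH 7.5 and 37 °C, ammonium roughly halves measurable glucose delivery. These plates feed cultures from glucose crystals embedded in silicone. Calibrating without ammonium therefore overestimates delivery into this medium about twofold.

Ammonium, or its free ammonia, causes the drop, which levels off above roughly 20 mM. Ammonium sulfate, chloride and nitrate act alike, while urea and potassium nitrate cause no drop. Ammonia may convert glucose into products that assays miss, or less glucose may leave the silicone.

The reformulated “high release ++” silicone has a larger initial burst and is almost unaffected by ammonium, pH or osmolality in Wilms-MOPS. Which change removed the sensitivity is unknown. The usual calculations hold for pumped feeds and ordinary batch plates.

The ammonium effect isn't established for other media, formats or formulations, or at acidic pH, where standard plates release quickly despite ammonium. Check in these cases, and before comparing nitrogen sources. Fill three cell-free wells with your medium containing ammonium and three without ammonium, matching pH and osmolality. Shake at culture temperature for 24 hours, weigh to correct for evaporation, and assay glucose. If the gap clearly exceeds the 10% well-to-well tolerance, calibrate each nitrogen condition separately. Otherwise, one calibration of your plate in your actual medium is enough.

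A workable calibration goes as follows.

1. Use 1 mL of cell-free medium per well, with 0.2 g/L sodium azide (toxic) to prevent growth. Assay three separate wells per time point across the intended run, correcting for evaporation.

2. Fit m = v × t + m0, where m is glucose mass per well, v is rate and t is time. The intercept m0 captures the initial burst. For standard plates in ammonium media, fit and predict only below 13 mg, where release saturates.

3. Standard plates release faster at higher temperature, lower osmolality and pH below 6.5. For these plates in Wilms-type medium only, estimate combined effects with m = v_ref × Π(v_i/v_ref) × t + m0, using v_ref = 0.0933 mg/h and m0 = 0.901 mg. Π multiplies the ratios. Each v_i is the rate measured with one factor changed from 105 mM ammonium, pH 7.5, 37 °C and 582 mOsmol/L. Errors average under 10%, but measure acidic, ammonium-free media directly. Do not apply these corrections or this intercept to other silicone formulations.

Whether calibrated delivery equals what cells consume isn't established. In cultures, confirm glucose limitation by near-zero residual glucose and a low oxygen transfer plateau after initial growth. If cultures acidify below pH 6.5, produce ammonium or deplete it below 20 mM, calibrate at both starting and final conditions.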